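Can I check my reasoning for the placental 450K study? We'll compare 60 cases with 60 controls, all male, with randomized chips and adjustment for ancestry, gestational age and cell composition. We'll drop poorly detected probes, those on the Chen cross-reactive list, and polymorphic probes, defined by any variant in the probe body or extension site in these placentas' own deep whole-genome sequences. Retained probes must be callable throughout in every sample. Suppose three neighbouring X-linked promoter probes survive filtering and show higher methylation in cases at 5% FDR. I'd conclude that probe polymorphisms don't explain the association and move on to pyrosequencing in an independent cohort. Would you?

A probe polymorphism creates a false methylation difference by altering the target CpG, the extension base or the sequence to which the probe hybridizes. Filters based on population databases leave room for this because they miss rare and ancestry-specific alleles. Here the variants come from deep sequencing of the very placentas being assayed, and any variant in the probe body or extension site triggers removal. Requiring callability throughout in every sample closes the remaining gap, in which missing coverage might be mistaken for a reference genotype.

The X chromosome has about half the autosomal read depth in males, but inadequately covered sites would fail that same requirement. Three neighbouring probes could share one underlying variant, so their agreement alone would be weak reassurance. The argument does not depend on their agreement, however, because each footprint has been read directly. A variant outside those footprints might influence methylation at the promoter, but that would be a real genetic effect on methylation and would leave the stated conclusion intact.

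Other explanations bear on whether replication is worthwhile. An all-male comparison removes differences in sex ratio and fetal X inactivation. Maternal tissue could contribute a methylated inactive X, but that predicts a broad shift across X-linked promoters and is a poor explanation for one local cluster. Randomized chips protect against batch confounding, while ancestry, gestational age and cell composition are already modelled. Cross-hybridization absent from the Chen list remains possible, although pyrosequencing uses its own locus-specific primers and so does not depend on the array probes' specificity.

Finally, a 5% false discovery rate does not guarantee this particular association, and a discovery estimate may overstate the effect. Those uncertainties call for new samples measured by a different method, which is exactly the proposed next step. The claim being made is also suitably narrow, since it excludes one artefact without asserting causation.

The reasoning holds. Probe polymorphisms are reasonably excluded as the explanation, and the work should move on to pyrosequencing in the independent cohort.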